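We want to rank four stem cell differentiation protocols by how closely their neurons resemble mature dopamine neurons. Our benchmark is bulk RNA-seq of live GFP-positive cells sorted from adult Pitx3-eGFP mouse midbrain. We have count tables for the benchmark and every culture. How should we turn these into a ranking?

Any ranking inherits the benchmark's composition, so derive that first. Pitx3 labels classical dopamine neurons and also neurons low in dopamine transporter (Dat, Slc6a3), roughly half of which are non-dopaminergic.

Among N labelled cells in tissue, let a fraction t be Dat-low. If these are recovered with probability a and the others with probability b, the tube receives Nta and N(1−t)b cells. Its Dat-low fraction s therefore satisfies s/(1−s) = (a/b)t/(1−t), giving

a/b = [s/(1−s)]/[t/(1−t)].

A tenth in tissue can become half or more after sorting, implying a recovery advantage approaching tenfold. About s/2, a quarter of the benchmark, would then be non-dopaminergic, which could reward protocols that make glutamate or GABA neurons.

Evidence for that magnitude is limited. Measure t by staining age-matched sections, midline included, for GFP, TH and Slc6a3, and measure s cell by cell in a sorted aliquot.

Rebuild the benchmark from cells positive for both GFP and a Dat-Cre-driven red reporter, and recheck its composition. Then rank the protocols, stating that the benchmark omits Th-positive, Dat-low subtypes.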